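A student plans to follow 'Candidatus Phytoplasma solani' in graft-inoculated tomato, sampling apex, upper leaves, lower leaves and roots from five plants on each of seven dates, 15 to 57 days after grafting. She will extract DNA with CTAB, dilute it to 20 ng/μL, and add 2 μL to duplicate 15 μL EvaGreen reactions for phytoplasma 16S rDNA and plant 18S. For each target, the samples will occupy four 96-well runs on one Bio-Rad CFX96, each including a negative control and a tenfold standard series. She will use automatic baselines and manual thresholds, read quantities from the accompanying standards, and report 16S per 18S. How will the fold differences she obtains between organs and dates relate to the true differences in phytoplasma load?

Each threshold cycle is converted to a quantity using standards for the same target, which accounts for that assay's amplification efficiency. Dividing 16S by 18S then corrects for the amount of plant DNA actually added.

With four runs per target, one might wonder whether plate differences could pass for biological ones. An uncorrected shift of half a cycle would produce roughly a 1.4-fold error. However, a change in master mix, fluorescence reading or manual threshold moves the standards on that plate along with the samples, so it largely cancels when quantities are read from their curve. To distort the comparison, a run effect would have to act differently on samples and standards in the same plate, and nothing here suggests that. The remaining pipetting and curve-fitting error is roughly a few tens of percent, which is small beside the tenfold or greater changes expected as phytoplasma colonises a plant.

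Variation among the five plants will probably exceed this technical error and set the smallest difference she can resolve. She should therefore average the duplicates and compare log-transformed ratios with plants as replicates, reporting any early samples below the standard range as unquantifiable.

Her fold differences between organs and dates should closely reflect the true differences in phytoplasma load per unit of plant DNA, in both direction and approximate size, whether or not the samples shared a plate.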